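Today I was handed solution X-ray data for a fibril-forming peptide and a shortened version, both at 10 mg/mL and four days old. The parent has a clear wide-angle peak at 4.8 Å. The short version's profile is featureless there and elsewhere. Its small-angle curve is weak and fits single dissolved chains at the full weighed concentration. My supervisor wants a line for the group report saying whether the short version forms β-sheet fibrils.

A hasty "no" would misclassify a peptide whose β-sheet fibrils were packed so that the 4.8 Å reflection vanished, perhaps leaving a stacking peak near 6 Å. That problem requires assemblies to be present, though. Here the small-angle curve accounts for the peptide as single dissolved chains, whereas fibrils would scatter strongly at low angles however their sheets were packed. The ordinary reading therefore holds. I will write that the parent shows the usual β-strand spacing and that the short version does not form β-sheet fibrils under these conditions.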